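When a signal is weak, how do you know you haven't thrown it away? Zinc gathers the protein vimentin into large bundles, yet an electron microscope shows only scraps. The bundles probably stick poorly to the specimen grid or wash off, so successful assembly looks like failure.

Likewise, mouse intestine cultured overnight drops its villi, the tiny projections of its lining, into the medium. They can carry the whole detectable response to a stimulus, leaving the harvested tissue apparently unresponsive. In both cases, what gets examined depends on what holds on.

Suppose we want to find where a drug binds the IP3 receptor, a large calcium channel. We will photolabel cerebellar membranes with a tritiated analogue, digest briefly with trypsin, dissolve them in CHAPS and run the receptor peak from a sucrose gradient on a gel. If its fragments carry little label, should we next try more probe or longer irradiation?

We too are collecting only what holds on, and after deliberately cutting it. Such a harvest favors firmly attached parts, whatever their importance. The peak is our grid, or our piece of intestine, and the other fractions are the washings. If a labeled domain comes loose, we will blame a good probe and overlook its binding region.

The related ryanodine receptor can sediment normally after digestion while leaving a large, heavily labeled fragment near the top, probably loosened by detergent. For our channel that is only a suspicion, but test it before changing the labeling. Run every fraction and the pellet on gels, from samples labeled with and without excess drug. Identify the competable bands by mass spectrometry, since other drug-binding proteins may lie among them. Then label and digest purified receptor, load it directly, and look for labeled bands that the peak lacks.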